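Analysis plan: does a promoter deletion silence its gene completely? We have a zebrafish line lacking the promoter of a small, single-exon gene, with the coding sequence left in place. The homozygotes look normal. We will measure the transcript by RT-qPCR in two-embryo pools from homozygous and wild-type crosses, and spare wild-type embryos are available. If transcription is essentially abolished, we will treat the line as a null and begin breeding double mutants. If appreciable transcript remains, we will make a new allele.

The decision depends on removing genomic DNA. Mutants retain the amplicon in their genome, so carryover could make a true null look leaky.

Extraction. We will use RNeasy Plus Micro, because its gDNA Eliminator column alone removes nearly all DNA from samples this small. RNAqueous Micro offers similar yield, but its bundled DNase is insufficient, and some DNA can outlast a second digest. This ranking has a narrow evidence base, so we will confirm removal ourselves.

Pilot. From spare two-embryo pools, we will prepare five extractions with the removal column and five without. We will split every eluate and treat one half with Heat&Run, a heat-labile, double-strand-specific DNase that needs no cleanup and so loses little RNA.

Measurement. We will run qPCR on 2 ng of each RNA without reverse transcription, together with no-template controls. The targets will be a reference gene, with primers that amplify genomic DNA, and a multicopy repeat. A blank gene assay cannot establish that DNA is absent, whereas the repeat's many copies make much smaller amounts detectable. Within each assay, we will estimate the fraction remaining as 2^(Cq untreated − Cq treated), where untreated means no removal step.

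Decision rule. A weak repeat signal alone will count as trace DNA, for which further digestion is optional. If the reference gene also amplifies, we will digest samples of both genotypes and retest. Any change of input or tissue will trigger a new pilot, since larger loads may saturate the column.

RNA quality. Degradation could make a leaky allele look null. We will measure yield and integrity by high-sensitivity capillary electrophoresis, aiming for scores of at least 8. Since these mainly reflect ribosomal RNA, we will also assay both ends of one control transcript in oligo-dT-primed cDNA. We expect Cq(5′) − Cq(3′) to be around one cycle or less, depending on the assay.

Interpretation. We will compare genotypes only after these checks, and will call a mutant signal residual transcription only if it clearly exceeds that sample's matching reaction without reverse transcriptase.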